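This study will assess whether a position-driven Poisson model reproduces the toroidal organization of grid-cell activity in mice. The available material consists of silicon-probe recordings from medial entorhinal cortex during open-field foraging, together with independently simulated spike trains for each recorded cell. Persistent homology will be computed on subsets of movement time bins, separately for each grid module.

Recorded rat grid cells show their torus best at high population activity, probably reflecting shared oscillations, whereas non-oscillating Poisson cells show theirs best in random samples. A single sampling rule could thus dictate our conclusion.

The primary analysis will cross two selections (15,000 most active and 15,000 random vectors) with three identically processed datasets: recording, model, and oscillating control. The control will multiply all rates by one rectified, unit-mean sum of cosines at the mice's spectral peaks. Because the evidence is limited to rats, we will test for the reversal and report every combination.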